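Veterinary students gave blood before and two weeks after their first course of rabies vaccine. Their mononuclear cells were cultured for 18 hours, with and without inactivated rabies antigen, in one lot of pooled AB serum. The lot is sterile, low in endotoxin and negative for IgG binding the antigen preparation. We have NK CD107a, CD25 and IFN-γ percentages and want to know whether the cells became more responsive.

Each signal reflects background, cellular responsiveness and antibody-driven activation. With influenza, pooled adult IgG already supports CD107a and CD25, so both barely change after vaccination. That calls for IFN-γ in intact and IgG-depleted serum, with paired plasma testing antibody effects.

This pool has no IgG against the antigen, so the antibody term drops out. Ordinary subtraction therefore works for each marker:

Change = (antigen − control) after vaccination − (antigen − control) before.

Analyze these paired changes as usual. NK findings vary between laboratories, so check consistency across your donors.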